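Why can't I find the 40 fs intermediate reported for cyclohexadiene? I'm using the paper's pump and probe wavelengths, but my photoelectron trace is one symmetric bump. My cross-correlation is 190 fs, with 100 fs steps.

You almost certainly lack the time resolution. A 40 fs lifetime convolved with a 190 fs response gives a nearly symmetric bump, shifted by roughly 40 fs, and your steps put only two points across its width.

1. Rescan from −400 to +600 fs in 20 fs steps, measuring time zero and the cross-correlation independently, for example with nonresonant xenon ionization. Interleave those checks, since drift mimics a lifetime.
2. Compare electron energy slices and fit globally with the response fixed. Bands peaking tens of femtoseconds apart would support sequential dynamics, provided you exclude chirp.
3. To resolve the intermediate directly, aim for a cross-correlation near 50 fs. Try prism compression if your bandwidth supports it. Otherwise, you need a broader-band source.

Until then, report an upper limit. Your trace doesn't contradict the paper.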